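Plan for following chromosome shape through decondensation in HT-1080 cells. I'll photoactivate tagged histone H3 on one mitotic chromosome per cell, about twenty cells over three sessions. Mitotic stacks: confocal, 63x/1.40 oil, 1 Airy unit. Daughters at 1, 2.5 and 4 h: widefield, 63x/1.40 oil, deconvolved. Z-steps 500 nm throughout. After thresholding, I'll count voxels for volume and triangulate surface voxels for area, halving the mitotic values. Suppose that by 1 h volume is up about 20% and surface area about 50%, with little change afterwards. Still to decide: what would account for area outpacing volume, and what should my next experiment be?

At constant shape, 20% more volume gives only about 13% more area, so roughly a further third needs explaining. The chromosome could be flattening or growing protrusions.

However, the whole jump coincides with the switch of microscope, and nothing changes once the method stays fixed. Confocal and deconvolved widefield images differ in blur, noise and edge sharpness. Triangulated area is very sensitive to these, especially for an object only a few 500 nm slices thick. A rougher rendered boundary could add tens of percent to area with little added volume, and more cells would not remove that bias.

Halving the mitotic area pushes the same way: touching sisters hide their shared face, so separation alone raises area per chromatid.

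I can't yet attribute the excess area to decondensation. Next experiment: follow chromosomes from metaphase through G1 on one microscope, with identical processing and roughly 200 nm steps, using separated anaphase chromatids as the baseline. Image some fixed cells both ways to measure the offset. Pursue a shape mechanism only if the excess survives.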